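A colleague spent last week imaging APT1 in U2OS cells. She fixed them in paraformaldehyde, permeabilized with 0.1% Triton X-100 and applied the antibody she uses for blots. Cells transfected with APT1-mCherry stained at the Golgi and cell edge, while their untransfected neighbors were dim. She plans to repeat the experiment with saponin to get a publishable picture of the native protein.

Saponin is unlikely to help. Although gentle handling sounds right for a lipid-anchored protein, the dim cells probably contain APT1 with a masked epitope. The transfected cells show only that the antibody can detect an excess. Their pattern is also a poor target, because the bulky fluorescent tag appears to redirect a mainly mitochondrial protein.

I recommend denaturing antigen retrieval in place of permeabilization. She should quench the fixed cells, wash them, and soak them for 30 minutes in 5% SDS with 10 mM Tris base and 1 mM EDTA at pH 9.0. The plate then goes to 95°C for 5 minutes with the coverslips still immersed. Cooling, at least three PBS washes and overnight blocking in 0.5% BSA prepare them for antibodies.

This has not worked uniformly across laboratories, so she should keep a Triton arm and put APT1-depleted cells through both procedures. The picture to publish is one whose signal vanishes on depletion. TOM20 and GM130 co-stains will identify the compartment, provided both survive the treatment.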